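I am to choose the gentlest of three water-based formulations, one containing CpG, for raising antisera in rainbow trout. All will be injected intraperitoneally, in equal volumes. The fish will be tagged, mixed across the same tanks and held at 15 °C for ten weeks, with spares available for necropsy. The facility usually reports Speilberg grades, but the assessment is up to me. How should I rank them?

Most people would worry about tank effects, but every formulation will share every tank. My concern is summarising several kinds of damage with a measure built around one. Whenever detection needs a further event, real cases that stop short of it are counted as blanks. A phage can multiply in a bacterium yet make no plaque, because a visible clearing also takes repeated rounds of spread through agar.

For Speilberg grading, that further event is adhesion formation. All three formulations could score near zero, and I might call a harsh one gentle.

Pigment enters the scale only at grades 5–6, whereas rainbow trout develop it without adhesions, even without oil. Water-based CpG can also leave them swollen with fluid despite low scores. So I'll include uninjected, buffer and antigen-only controls and an oil benchmark, and sample at three weeks as well as ten, since swelling may pass. I'll note distension before opening each fish, record fluid, and give pigment and adhesions their own 0–3 grades, inspecting the fat under the injection site. Even from normal-looking fish, I'll fix that site, anterior kidney, spleen, liver and heart for routine histology and martius scarlet blue, which shows fibrin red. I'll rank the formulations finding by finding against same-day controls.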